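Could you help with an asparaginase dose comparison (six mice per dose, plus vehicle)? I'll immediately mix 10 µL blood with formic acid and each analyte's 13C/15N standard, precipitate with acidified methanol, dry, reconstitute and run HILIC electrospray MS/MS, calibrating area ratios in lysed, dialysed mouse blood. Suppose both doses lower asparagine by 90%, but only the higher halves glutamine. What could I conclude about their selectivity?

Amino acid assays are usually developed for plasma and assume that the analytes stay stable after collection. Blood containing asparaginase lacks that stability, since hydrolysis continues in the tube and can mimic depletion. Here, immediate mixing with enough formic acid stops the enzyme, while the labelled standards correct for later losses and ion suppression. Dialysed lysate supplies a similar calibration matrix with little endogenous analyte, so substantial false depletion is unlikely.

Plasma methods also assume a single extracellular pool, whereas whole blood includes amino acids inside cells. That pool could blunt changes in plasma and account for some residual asparagine. It is evidently too small or too exchangeable to hide a 90% fall, and it is unlikely to create the glutamine difference between doses, although modest plasma glutamine depletion could be understated.

The result would therefore show that the lower dose depletes blood asparagine more selectively at the sampled time. Provided the residual asparagine is above the quantification limit, the higher dose adds glutamine depletion without measurably lowering asparagine further. This fits an asparagine response near its plateau while the weaker glutaminase activity increasingly outpaces glutamine replenishment. It reflects dose-dependent selectivity in the animal and implies no change in the enzyme's intrinsic substrate preference.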